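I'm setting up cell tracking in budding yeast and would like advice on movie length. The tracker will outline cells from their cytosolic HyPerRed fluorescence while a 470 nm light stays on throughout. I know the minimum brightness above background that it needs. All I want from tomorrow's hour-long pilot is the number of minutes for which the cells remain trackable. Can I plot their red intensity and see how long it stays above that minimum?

HyPerRed brightness under continuous blue light reflects both peroxide and fading. In budding yeast, it typically holds for a couple of minutes and then drops steadily even with peroxide on the rise, likely because bleaching dominates. Someone measuring peroxide would therefore divide baseline-normalized traces by those of matched cells carrying the insensitive C199S probe.

You are asking how much brightness remains, so the uncorrected trace is exactly the right readout. The tracker has to work with the light that reaches the camera, and a corrected ratio could keep climbing while the cells became too dim to outline.

Run the pilot with the blue intensity, red exposure and frame interval you intend to use, since the rate of decline depends on the illumination. Plot each cell's red intensity above background against time, in the same units as your tracker's minimum, and note when it crosses that line. Pay particular attention to the cells that start out faint. Set the movie to end before the dimmest cells you need to follow reach the limit.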